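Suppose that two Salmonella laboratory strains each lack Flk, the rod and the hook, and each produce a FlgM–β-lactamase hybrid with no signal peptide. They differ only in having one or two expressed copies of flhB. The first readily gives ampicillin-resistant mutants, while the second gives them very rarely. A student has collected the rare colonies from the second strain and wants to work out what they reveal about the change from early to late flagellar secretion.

The customary move is to sequence switch regulators, which wrongly assumes that every survivor has switched and that only regulators can cause switching.

Resistance arises through several routes, whose frequencies add:

f(total) ≈ f(flhB) + f(Sec) + f(pore) + f(other).

Duplication removes most of the first term, lowering the total a hundredfold or more. The Sec term is unchanged, so its share rises by the same factor. Thus secY prl mutants, which export the unmodified hybrid, can reach roughly half. That share is uncertain and may be greater with Flk present.

Sec needs no flagellar pore. Therefore delete fliP, count the isolates that remain resistant, and examine them for secY changes or flgA signal-peptide fusions.

Switching, in turn, needs FliK to act on FlhB during export. A slow pore could provide the time without any structure, although this slowing is inferred. Therefore sequence fliQ, fliP and fliR in the rest. Pore mutants should lose resistance upon either fliK deletion or flk restoration, and usually export FlgE-Bla and FliK-Bla poorly.

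By the same arithmetic, covering a recurrent recessive allele exposes the next class.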